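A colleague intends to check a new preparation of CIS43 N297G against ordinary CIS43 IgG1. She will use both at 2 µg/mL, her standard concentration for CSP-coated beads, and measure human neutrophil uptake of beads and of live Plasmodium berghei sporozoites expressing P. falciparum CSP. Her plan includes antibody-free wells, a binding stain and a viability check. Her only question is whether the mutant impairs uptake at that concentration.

Borrowing a bead dose causes trouble when the aim is to find how little antibody parasites need, or to place a comparison on the rising part of their curve. Potent anti-CSP antibodies drive robust uptake of these sporozoites at 5 ng/mL, well below the roughly 100 ng/mL at which bead uptake fades.

This plan asks for neither of those things. It needs a yes or no at one stated concentration, and for that the parent antibody only has to give a clear signal. A dose above 1 µg/mL is active on beads and ample for parasites. N297G abolishes antibody-driven uptake while preserving opsonization, so the contrast should be plain on both targets even if the parent is on its plateau.

Her controls cover what matters. The stain will show that the mutant binds, the antibody-free wells will define background, and the viability check will reveal any direct killing. A low-dose titration would consume parasites without changing the answer. She should run the experiment at 2 µg/mL as written.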